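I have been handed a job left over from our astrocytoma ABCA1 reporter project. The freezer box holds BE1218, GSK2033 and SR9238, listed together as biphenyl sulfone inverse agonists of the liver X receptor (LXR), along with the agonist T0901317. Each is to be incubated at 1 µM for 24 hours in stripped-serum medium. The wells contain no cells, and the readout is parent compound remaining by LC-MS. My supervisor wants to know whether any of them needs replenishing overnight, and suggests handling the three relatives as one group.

My first thought is whether those three belong together. They would not if I were choosing treatments to lower ABCA1. A shared scaffold and a published label do not fix the direction of a transcriptional response, and BE1218 can partially activate the astrocytoma reporter that GSK2033 and SR9238 suppress. For that job I would assign groups from responses above or below vehicle in the intended cells.

These wells have no cells, however, so there is no promoter to move. I am measuring how much of each molecule stays in solution. Chemical family is a sensible way to organise that work, because relatives often suit similar extraction and chromatography conditions. I will follow the suggestion.

1. I will develop one extraction and gradient for the three sulfones, then check whether T0901317 can share it. Each compound gets its own mass transition.
2. I will prepare calibration standards and blanks in the same medium, since serum components can alter recovery and ionisation.
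3. I will set up triplicate wells for each compound and time point, using our usual plates, DMSO concentration and incubator.
4. I will sample at 0, 4, 8 and 24 hours, precipitate protein with cold acetonitrile containing internal standard, and centrifuge.
5. I will inject the supernatants in random order, with blanks to detect carryover and quality controls to detect drift.
6. I will calculate percent remaining as 100 × concentration at each time/concentration at time zero, and report each compound with its replicate spread.
7. I will flag any loss beyond a limit agreed beforehand, and check for sticking to plastic before calling it degradation.

That will show whether the medium and plates alone create a need to replenish. The three relatives can go through as one batch, and I can start on the standards today.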